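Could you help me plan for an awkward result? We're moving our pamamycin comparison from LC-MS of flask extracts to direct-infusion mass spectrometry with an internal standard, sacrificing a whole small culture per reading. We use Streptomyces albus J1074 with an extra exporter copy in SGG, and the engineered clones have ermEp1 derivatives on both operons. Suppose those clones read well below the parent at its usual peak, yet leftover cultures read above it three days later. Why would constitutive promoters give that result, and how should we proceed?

Most people would first recalibrate the instrument or reach for stronger promoters. A spiked extract is a sensible check on the signal, but neither move tells you when the cultures produce. In this system, the replacements can delay pamamycin by roughly half a day and sustain accumulation for days after the parent peaks. Any detector will then rank the strains differently on different days.

The behavior is known from a few selected clones with widely spaced samples, and its cause has not been identified. Transcription may begin late. It may also begin on schedule, with translation or precursor supply lagging, or selection may have favored clones that postpone making a compound harmful to themselves.

Here is how I would proceed.

First, revisit the candidates if you picked them at the parent's peak. Use a library with both promoters randomized together, and assay about a hundred clones at 90 h. Most may yield nothing. Choose on the congeners you want, as a strong pair can favor heavy ones at the expense of the total.

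Second, include the native cluster and the two single-promoter versions, since the complete congener shift can need both changes.

Third, and above all, follow the parent and two or three candidates over time. Sample at 0, 12, 18 and 24 h, then every 12 h to 96 h. With destructive sampling in triplicate, that means thirty cultures per strain from matched inocula, plus spares for later days. Record biomass and each congener, and bracket onset between the last reading without product and the first with it.

Fourth, if you want the mechanism, save cells around onset and quantify transcripts from both operons. Timely RNA would argue against late promoters.

Finally, if the curves confirm the reversal, try separate harvest times as your first remedy. Use the spares to follow any strain still rising, and judge each at its own best point.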